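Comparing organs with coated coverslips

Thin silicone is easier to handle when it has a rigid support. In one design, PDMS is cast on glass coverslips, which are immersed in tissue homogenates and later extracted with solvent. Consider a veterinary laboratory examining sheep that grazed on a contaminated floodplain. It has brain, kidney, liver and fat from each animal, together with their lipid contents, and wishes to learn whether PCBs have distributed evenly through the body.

An extract of silicone that has touched tissue contains analyte from two sources: the polymer itself and the lipid it absorbed. Lipid holds these compounds some twenty times more strongly, so even a 1% weight gain raises the apparent concentration by over a fifth.

The gain depends on the tissue but does not follow its lipid content. As a planning guide, expect around 0.3% in brain and around 0.6% in kidney, although kidney is leaner. Scaling by lipid content would reverse that order, and a common factor would hide differences of twofold or more. Every coating therefore needs its own measurement.

1. Weigh each bare coverslip on a microbalance. Coat, cure, solvent-clean and dry it, then weigh it again. The difference is the polymer mass, m.
2. Provide enough homogenate to hold analyte depletion below 5%.
3. Equilibrate at 4 °C. Start with two to three days for oily fat. Allow lean tissues seven to nine days, repositioning the slips eight to ten times daily. Coatings exposed on only one face may take longer.
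4. Wipe each slip, rinse it briefly in water, dry it and reweigh it. Divide the gain by m, excluding the glass, to obtain f.
5. Extract the coating and determine the blank-corrected amount, A.
6. Calculate C = A / [m(1 + Kf)], using the compound's lipid/PDMS partition coefficient for K, or 23 as an approximation. The lipid-based concentration is K × C.
7. Confirm equilibrium through agreement between coating thicknesses, and assess weighing noise with blanks and replicates.
8. Compare organs within each sheep before and after correction.

The correction typically moves a kidney-to-brain ratio by less than a tenth, so it matters most for close comparisons. Weight gain only approximates lipid, and the guide values rest on scant marine mammal evidence. The laboratory's own weighings will show what holds for sheep.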